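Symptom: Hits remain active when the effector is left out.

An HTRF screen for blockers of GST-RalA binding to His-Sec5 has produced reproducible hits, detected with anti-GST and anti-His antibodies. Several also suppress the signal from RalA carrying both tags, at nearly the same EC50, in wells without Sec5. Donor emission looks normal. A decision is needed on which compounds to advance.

Possible causes: The compounds may disturb detection, or they may bind RalA, which is present in both assays. A single binding event could explain the matching EC50s, so discarding these hits risks losing real ligands.

Action: Retain them while you add a His-GST control. Adjust dual-tagged RalA to give the primary signal, and use His-GST at the same concentration with the same antibodies and buffer. Titrate the compounds in all three assays. With R = 10,000 × (665 nm emission / 620 nm emission), percent inhibition is 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground).

Drop a compound if His-GST responds at doses similar to the primary assay. If His-GST stays flat, measure binding to GST-free RalA by SPR or thermophoresis, alongside hits that affected neither control. Confirm by endogenous co-immunoprecipitation normalised to bait, then assay RalA activity in cells.

Caution: Support for this pattern as a predictor of binding is slim. Aggregation or denaturation can mimic it, so it earns a compound further testing only.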